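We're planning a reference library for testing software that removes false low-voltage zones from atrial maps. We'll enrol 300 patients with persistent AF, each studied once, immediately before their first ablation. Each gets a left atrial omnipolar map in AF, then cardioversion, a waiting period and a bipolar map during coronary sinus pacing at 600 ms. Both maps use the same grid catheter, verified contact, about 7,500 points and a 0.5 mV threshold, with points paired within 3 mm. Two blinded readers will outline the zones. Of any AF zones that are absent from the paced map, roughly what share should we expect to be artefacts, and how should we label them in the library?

Let's start with how much disagreement the measurement could produce. Spreading 7,500 points over roughly 100–150 cm² gives us a spacing near 1.3 mm, so sparse sampling will hardly create a centimetre-wide zone. Pairing within 3 mm, chamber shifts after cardioversion and reader variation can move borders, but should rarely erase large zones. Verified contact removes much of another source. Omnipolar voltage is less sensitive to direction and tends to read higher than bipolar, so that difference works against finding AF-only zones.

Now we compare the rhythms. In AF, tissue activates about every 150–200 ms, three to four times faster than during pacing. Incomplete recovery, slow conduction and colliding wavefronts can readily halve the amplitude. A region giving 0.8 mV when paced can thus give a correctly measured 0.4 mV in AF, and this effect can cover whole walls.

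Would we call that zone false? It could be healthy muscle activated chaotically, or diseased muscle that conducts adequately at 600 ms and fails at short cycles. It could also reflect an unrepresentative few beats. All three disappear on the paced map. Preserved paced voltage argues against dense scar, but with one map per rhythm and no independent tissue reference, we cannot separate these explanations. Enrolling 300 patients only makes the discordance rate more precise.

So we cannot estimate the artefact share from this design, and there is good physiological reason to expect many of these zones to be real, rhythm-dependent low voltage. Labelling them false carries a serious risk of rewarding software for erasing real signal. We should label them “low voltage in AF only, cause undetermined” and keep them out of artefact scoring. Since each patient is studied once, we should also remap the AF zones before cardioversion, recording which ones reproduce, and reserve “artefact” for those with a demonstrable technical fault.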